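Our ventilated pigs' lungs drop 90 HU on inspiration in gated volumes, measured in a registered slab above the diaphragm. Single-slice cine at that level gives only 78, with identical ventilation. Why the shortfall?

My best bet is that the two methods measure different tissue. The registered slab follows the same lung, whereas the base slides caudally through a fixed slice on inspiration. In pigs, lung here tends to get denser towards the hila, so denser tissue moves in and masks part of the fall. A few millimetres could explain your 12 HU, but that gradient isn't found everywhere, so measure yours.

To check, take your gated volumes and measure a fixed, unregistered slice with the cine's position, thickness and mask. A result near 78 implicates tissue sampling, while one near 90 points to acquisition. The causes, likeliest first, are:

1. Tissue moves through the plane. Use the widest cine collimation available and track vessel landmarks across slices. Multiply the cranial rise in HU/mm across three adjacent inspiratory slices, excluding large vessels and bronchi, by the caudal displacement to estimate the masked fall.
2. The regions differ. A slab may include more of the strongly expanding base, and a fixed outline can admit diaphragm or chest wall. Match coverage, segment each frame and erode the edges by 2 to 3 mm.
3. Cine blurs or misses the extremes. Use a rotation of 0.5 s or less, reconstruct every 0.1 to 0.2 s, and compare true peaks and troughs. If the gap closes during matched breath holds, suspect timing.

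If it remains, match kernel and kV, then alternate the scans in one animal to exclude drift. I'd use the registered volumes for regional amplitude and the cine for timing.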